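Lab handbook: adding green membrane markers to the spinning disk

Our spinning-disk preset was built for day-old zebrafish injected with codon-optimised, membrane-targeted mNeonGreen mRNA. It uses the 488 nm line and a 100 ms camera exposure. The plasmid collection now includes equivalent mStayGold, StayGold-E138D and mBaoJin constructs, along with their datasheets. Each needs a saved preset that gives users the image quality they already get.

1. Draft presets with unchanged power for mStayGold, doubled power for E138D and some increase for mBaoJin. In these embryos, mStayGold merely equals mNeonGreen, E138D gives roughly half the signal, and mBaoJin also falls short.
2. Do not scale from datasheets. Purified protein says little about how much folds, matures and persists in fish, and even conservative estimates can supply half the light needed.
3. Check the drafts here, since they derive from a single confocal. Inject about 40 pg of each green mRNA, including mNeonGreen, with 40 pg of equally tagged mScarlet3 mRNA at the one-cell stage. Red corrects for uneven injections.
4. At 24 hours, image about 20 embryos per construct, three fields each, with settings fixed so that intensities are comparable.
5. Subtract laser-off backgrounds to remove camera offset, then average green/red within each embryo, the independent unit.
6. Divide the old power by B, the candidate's mean ratio over mNeonGreen's. Confirm that raw counts recover, because saturation breaks this scaling.
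7. Compare fading at equal starting signal, since equal power flatters dim proteins. Slower bleaching is the benefit to expect.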